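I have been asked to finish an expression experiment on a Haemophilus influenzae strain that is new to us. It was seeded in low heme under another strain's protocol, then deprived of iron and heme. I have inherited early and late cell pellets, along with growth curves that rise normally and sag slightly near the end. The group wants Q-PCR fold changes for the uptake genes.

These curves come from cells living on whatever heme they carried out of the seed culture. That reserve probably becomes inadequate while they can still make colonies. RNA yields can therefore be too erratic for Q-PCR even when counts are highest. If the sag is reproducible, I have to doubt my early pellets as well as the late ones.

So my first job is the seed. I will try several heme levels, including 0.1 and 2 μg/ml, expecting a sensitive strain to need about 2. After washing the cells into depleted broth, I will plate every 30 minutes until well past my final harvest.

The evidence on how early RNA suffers is thin, so I cannot calculate a safe sampling time. Instead, I will compare total RNA and target yields between independent cultures at each time. I also want hitA, tbp1 and hxuC to rise on starvation and drop on resupply, with ompP2 flat. I will report fold changes from the lowest seed level that passes these checks and keeps viability up.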